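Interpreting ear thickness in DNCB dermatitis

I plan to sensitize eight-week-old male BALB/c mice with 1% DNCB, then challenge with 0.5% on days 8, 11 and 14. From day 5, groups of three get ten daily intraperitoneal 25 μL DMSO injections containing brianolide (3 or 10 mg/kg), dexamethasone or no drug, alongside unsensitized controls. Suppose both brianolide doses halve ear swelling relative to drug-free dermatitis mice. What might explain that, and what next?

The solvent deserves a look first, because 25 μL of neat DMSO is roughly 1.1 to 1.4 g/kg in a mouse of this age. Daily injections can irritate the peritoneum, and DMSO has some anti-inflammatory activity of its own. However, that dose is well below the acutely lethal range and is generally tolerated over ten days. More importantly, your drug-free dermatitis mice receive the same injections. To create a halving, DMSO would have to act much more strongly in combination with brianolide, which is unlikely if the animals stay well. It may shift the swelling in all injected groups, but it does not explain the difference between them.

Brianolide itself could also reduce swelling by making the mice ill, since stress and weight loss suppress contact hypersensitivity. A halving by that route would probably come with visible weight loss or poor condition, and should be worse at 10 mg/kg. Equal effects at both doses in healthy animals would argue against it. They would fit a plateau, although three mice per group cannot resolve a modest dose difference.

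Timing limits what you can say about mechanism. Dosing starts on day 5, while the T-cell response is still maturing and before any challenge, so the drug could act on late sensitization, on elicitation or on both. That leaves the effect real, but makes it evidence of prevention.

The likeliest explanation is that brianolide suppresses DNCB-induced inflammation, with dexamethasone providing your benchmark. Next, I would check body weights and spleen and thymus weights, and confirm reduced oedema, epidermal thickening and infiltration by ear histology, with tissue cytokines and serum IgE. Then add lower doses, such as 0.3 and 1 mg/kg, and an arm starting after swelling is established, to learn whether it also treats existing dermatitis.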